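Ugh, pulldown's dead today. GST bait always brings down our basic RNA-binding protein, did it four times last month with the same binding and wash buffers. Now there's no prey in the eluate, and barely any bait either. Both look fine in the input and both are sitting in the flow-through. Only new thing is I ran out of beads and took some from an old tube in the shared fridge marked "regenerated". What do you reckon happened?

It's almost certainly the beads. Your bait isn't being captured, so the prey stays in the flow-through with it.

- Most likely, the glutathione resin is worn out or was damaged during regeneration.
- It could still contain free glutathione or cleaning solution, which three washes with ten bed volumes of binding buffer should remove.
- It might be a different resin altogether, such as Ni-NTA.

Borrow some known good glutathione beads and test 20 µL alongside the washed old ones, using about 20 µg of bait for 30 minutes, then boil both and run a gel. If neither binds, try a fresh bait aliquot in fresh buffer at pH 7 to 8.

Keep today's flow-through on ice, since you can probably rescue the experiment by putting it straight onto good beads.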